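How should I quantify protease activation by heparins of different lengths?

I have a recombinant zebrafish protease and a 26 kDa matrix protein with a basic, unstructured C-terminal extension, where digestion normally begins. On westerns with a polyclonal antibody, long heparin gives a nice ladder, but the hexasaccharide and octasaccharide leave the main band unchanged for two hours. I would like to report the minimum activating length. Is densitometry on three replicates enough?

Densitometry of the main band is the standard approach, but it assumes that everything in that band is uncut. If short heparins make your enzyme remove just a couple of kilodaltons, the product will keep most of its epitopes and may run with the original protein. The missing piece is unlikely to appear on a blot. Your ladder establishes only that you can see deeper cuts, and replicates will not change that.

I can't tell whether your short heparins behave this way, but you can find out.

1. Put a single dye, such as Cy5, on a cysteine at the very end of the C-terminal extension, making sure no other cysteine takes up label. This is the essential change, because even a shallow cut now takes the fluorescence out of the main band.
2. Clean up the conjugate thoroughly. Leftover dye can mask the peptide you are looking for.
3. Set up each heparin under the same buffer, salt and temperature conditions. Include reactions without heparin, without enzyme, and with a catalytically inactive enzyme to check for contaminating proteases. Use well-purified oligosaccharides so that longer chains cannot explain a positive result.
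4. Quench samples at zero and at several times across your two hours.
5. Separate them on Tris-Tricine gels without letting the front run off. Image fluorescence from top to bottom before any staining.
6. Call a heparin activating if any product grows above the controls, even a lone band near the front. Check that the full-length band fades as it grows.
7. Normalize full-length fluorescence to time zero and fit F(t) = P + (1 − P)exp(−kt), with plateau P and rate constant k. Compare initial rates, k(1 − P), and describe fragment sizes and any protease self-cleavage separately.

Report the shortest activating heparin for this substrate at your salt concentration. It may be shorter than the one needed to make a ladder.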